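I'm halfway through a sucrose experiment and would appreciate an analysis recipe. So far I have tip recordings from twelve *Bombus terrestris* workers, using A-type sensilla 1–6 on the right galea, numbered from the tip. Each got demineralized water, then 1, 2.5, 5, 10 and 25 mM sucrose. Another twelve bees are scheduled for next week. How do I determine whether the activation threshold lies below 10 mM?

Most people would begin by subtracting each hair's water count and pooling all six, perhaps adjusting for position. That could hide the weak responses you are after. Hairs 4–6 give more water spikes, which cannot be told apart from the main sugar neuron's, and solutes suppress them. If sucrose adds about as many spikes as it suppresses, a responding hair looks unchanged. No constant correction repairs that.

Use only hairs 1–3 from your existing bees, and record those same three in every new bee. This choice matters most. Its evidence base is narrow, so verify it against your water traces before inspecting sucrose counts. A lactose series next week will show how any leftover background declines.

Leave at least three minutes between contacts, and count from 0.1 to 1.1 seconds after the artifact. Keep isolated spikes and bursts with 5–10 ms intervals, but remove the extra spike in doublets under 2.5 ms, which belongs to another neuron.

Fit `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)` and make multiplicity-corrected comparisons with water. Give the lowest step with a significant increase and its lower neighbor. An increase at 5 mM or less puts these hairs' threshold below 10 mM.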